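A hasty reader, seeing that two task variables best match the clusters in a set of neural responses, concludes that the neurons encode only two. There may be more, probably in part because responses to correlated variables merge into one cluster. In any field, whatever a method cannot separate gets counted once.

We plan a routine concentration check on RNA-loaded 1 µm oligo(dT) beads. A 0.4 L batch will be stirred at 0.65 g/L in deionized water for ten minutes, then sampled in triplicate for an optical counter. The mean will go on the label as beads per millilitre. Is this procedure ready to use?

Again, the number of distinguishable objects stands in for the number of underlying units, and any merging will lower it. Beads correspond to the variables and counter pulses to the clusters, so the label would understate the concentration, however well the triplicates agree. The neural merging is statistical, however, whereas beads join physically and can be parted.

The procedure needs a different liquid. In water at this concentration, loaded beads approach 3 µm within minutes despite stirring, probably linked by RNA. Against the expectation from salt screening, they hold near 1.1 µm in Tris containing 0.5 M LiCl and 1% SDS. Prepare and dilute the batch in that buffer, probe-sonicate for one minute at about 50 kW/m³, and inspect a drop by microscopy before counting.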